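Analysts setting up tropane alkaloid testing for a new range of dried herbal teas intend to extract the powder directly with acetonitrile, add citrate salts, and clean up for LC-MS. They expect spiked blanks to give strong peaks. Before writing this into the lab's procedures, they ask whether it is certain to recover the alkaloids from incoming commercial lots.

Tropane spikes in dried herbal tea give larger peaks when citrate extraction uses acetonitrile alone than when it includes an equal volume of water. That does not guarantee full recovery from real lots.

1. Start without water, to gain that signal.
2. Compare spikes added before and after extraction, because large peaks can coexist with losses.
3. Extract spiked and naturally contaminated tea both wet and dry, with other conditions fixed, because only the contaminated tea tests release from tissue.
4. Keep the dry extraction unless those results justify adding water.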